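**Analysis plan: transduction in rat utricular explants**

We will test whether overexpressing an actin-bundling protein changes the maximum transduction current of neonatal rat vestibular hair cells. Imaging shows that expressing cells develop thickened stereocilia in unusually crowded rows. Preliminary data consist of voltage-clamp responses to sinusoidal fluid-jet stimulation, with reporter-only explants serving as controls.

The primary outcome will be each cell's largest reproducible current from two identical, nondamaging bursts separated by an offset toward the tallest row. We will not escalate the sinusoid, since crowded rows may separate before being fully recruited. Both peak-to-peak responses and their ratio, second over first, will be compared between groups, with ratios above one suggesting current missed by oscillation alone. Sweeps following damage will be excluded, and unsaturated values treated as lower bounds. Because the approach is unvalidated in utricles, pairs without an offset will test whether repetition explains any increase.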